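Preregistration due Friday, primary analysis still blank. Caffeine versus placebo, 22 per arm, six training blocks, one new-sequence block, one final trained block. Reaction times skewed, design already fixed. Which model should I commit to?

Commit to a linear mixed model on log reaction time, with the group by sequence interaction as your single primary test. Assuming the question is sequence learning, I'd register this:

1. Analyse blocks 6, 7 and 8, coding sequence as +2/3 for the new block and -1/3 for each trained block. This compares transfer with its neighbours and roughly cancels linear drift. Code group as +0.5 and -0.5.
2. Exclude errors, each block's first trial, and responses below 150 or above 2,000 ms. Omit block 8's first three sequence repetitions, when readjustment can inflate the baseline. Exclude participants below 80% accuracy.
3. Fit log(RT) ~ group * sequence + (1 + sequence | participant) in lmerTest. Keep the random slope, since omitting it inflates false positives.
4. Test the interaction two-sided at 0.05 with Satterthwaite degrees of freedom, and report the back-transformed effect with its 95% interval.
5. If the fit fails or is singular, use a Welch t-test on each participant's mean log transfer cost.

Logs reduce the skew and stop proportional speeding from caffeine looking like a change in learning. A gamma mixed model with an identity link suits a hypothesis in milliseconds, but converges less readily.

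List training curves and accuracy as secondary, along with initial cost (block 7's first two repetitions minus block 6's last two). People can adapt within the new block, so faster adaptation could look like weaker learning. That window is noisy and unvalidated, so also plot blocks 6 to 8 by repetition.

With 22 per arm, you have 80% power only for about d = 0.86, so state that a null won't exclude moderate effects. Run the script on simulated data before Friday.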